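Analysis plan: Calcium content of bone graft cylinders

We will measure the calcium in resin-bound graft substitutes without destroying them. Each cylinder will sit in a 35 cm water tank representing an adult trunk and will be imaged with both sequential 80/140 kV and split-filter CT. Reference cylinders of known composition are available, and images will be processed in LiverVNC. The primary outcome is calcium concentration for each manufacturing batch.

For each mode, we will fit the references' low-energy against high-energy HU at two tank sizes, because this ratio can grow with size sequentially yet shrink with split filtration. Evidence across scanners is thin, so our measured trend will govern interpretation. We will enter the 35 cm slope, deactivate iodine beam-hardening correction, and calibrate enhancement against concentration. That correction overadjusts calcium: at this diameter, sequential scans would retain mineral and read about 20% low, while split-filter values could saturate high or low. Subtracted references must match a calcium-free cylinder.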